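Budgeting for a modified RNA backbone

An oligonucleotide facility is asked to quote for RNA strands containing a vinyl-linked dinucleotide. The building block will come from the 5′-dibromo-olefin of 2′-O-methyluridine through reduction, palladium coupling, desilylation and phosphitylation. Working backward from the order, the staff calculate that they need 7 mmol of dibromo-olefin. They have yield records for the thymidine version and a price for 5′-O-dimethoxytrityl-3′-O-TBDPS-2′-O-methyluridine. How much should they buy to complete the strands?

The usual estimate borrows the thymidine yields, but it budgets for a route that may deliver almost nothing. Oxidation and CBr₄/PPh₃ treatment of base-unprotected 2′-O-methyluridine can produce chiefly an unusable polar compound. Reaction between uracil and the aldehyde is the suspected cause, although it has not been demonstrated.

The quote must therefore include N3 benzoylation of the purchased material. This takes 1.5 equivalents of benzoyl chloride and 1.8 equivalents of diisopropylethylamine in pyridine for 3–4 hours at ambient temperature. Only afterward is the 5′-hydroxyl uncovered, oxidized with IBX and olefinated.

Protection and detritylation return around two thirds, and the next two reactions a little over half, so the starting amount equals the target divided by 0.35. Here that is 20 mmol, plus a margin and enough for a pilot to verify the yield. Add 104 g/mol for the benzoyl when converting product moles to mass.

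No separate deprotection needs to be costed. The benzoyl survives all four later transformations and leaves during the final ammonia treatment of the strands.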